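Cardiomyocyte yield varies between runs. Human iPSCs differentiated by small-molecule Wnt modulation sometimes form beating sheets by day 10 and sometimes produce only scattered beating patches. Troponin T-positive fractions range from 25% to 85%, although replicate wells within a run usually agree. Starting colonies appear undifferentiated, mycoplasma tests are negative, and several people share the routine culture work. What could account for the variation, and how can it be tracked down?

The likeliest cause is variable cell density and growth state when CHIR99021 is added, particularly with shared culture work. Next come inconsistent timing of Wnt inhibition, then CHIR aliquots or B-27 lots. Agreement between wells points to such run-wide factors.

Compare good and bad runs by operator, confluence, passage and lot. Then have one person test three counted seeding densities, giving roughly 70 to 95% confluence at induction, against 6, 8, 10 and 12 µM CHIR. Choose a condition whose neighbours also work, and confirm it across three runs.

Standardise the preceding passages, time medium changes to within an hour, use single-use aliquots and confirm that early B-27 is insulin-free.

If variation persists, compare lots side by side, thaw an earlier vial and check the karyotype. Lactate selection can rescue purity, but not yield.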